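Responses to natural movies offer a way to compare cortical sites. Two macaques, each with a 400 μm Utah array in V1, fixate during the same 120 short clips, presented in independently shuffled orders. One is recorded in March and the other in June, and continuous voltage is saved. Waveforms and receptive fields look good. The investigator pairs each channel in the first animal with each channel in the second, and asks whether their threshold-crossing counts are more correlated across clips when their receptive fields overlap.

Threshold crossings arise when nearby spikes, riding on background voltage, carry an electrode past a set level. On electrodes recorded together, shared background can survive median subtraction and cause simultaneous crossings. This inflates count correlations, and it is the reason to whiten across channels before detection when studying pairs within an array.

Here, however, the members of every pair were recorded in different animals, months apart. No background fluctuation could have pushed both across threshold together. Stray crossings within either array add noise to its counts, but they supply no shared events to these pairs. Ordinary detection is appropriate.

1. High-pass each recording at 300 Hz, using a third-order Butterworth filter forward and backward. Discard dead channels and subtract each array's own median at every sample.
2. Estimate each channel's noise as σ = median(|x|)/0.6745. Set a conventional negative threshold, such as −4.5σ, using the same rule for both animals.
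3. Align crossings to their troughs, count each event once, and remove obvious large artifacts. Inspect the waveforms and confirm that rates are reasonably stable through each session.
4. Exclude presentations with broken fixation. Count events in the same window for every clip, allowing for response latency, and average any repeats.
5. Arrange the counts by clip identity. For each pair, calculate the Pearson correlation across clips, r = cov(a, b)/(s_a s_b), where a and b are the two channels' counts and s_a and s_b are their standard deviations.
6. Plot r against receptive field overlap. To see what unrelated responses would give, repeatedly permute one animal's clip labels, using the same permutation for all its channels, and recalculate the relationship.

Read the result as similarity between the stimulus-driven responses of the two sites. Trial-to-trial noise tends to pull these correlations toward zero, so report the number of repeats. Each channel also pools several neurons, and the conclusions therefore concern recording sites in these two animals.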